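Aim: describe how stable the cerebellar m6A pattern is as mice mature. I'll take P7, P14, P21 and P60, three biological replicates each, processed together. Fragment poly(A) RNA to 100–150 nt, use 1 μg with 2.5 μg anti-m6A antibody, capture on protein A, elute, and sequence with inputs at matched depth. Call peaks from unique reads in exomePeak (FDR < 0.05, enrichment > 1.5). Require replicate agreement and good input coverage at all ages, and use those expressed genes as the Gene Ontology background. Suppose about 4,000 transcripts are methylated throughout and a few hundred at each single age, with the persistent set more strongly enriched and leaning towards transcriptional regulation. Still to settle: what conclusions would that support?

I'll follow one transcript through. It is methylated in the nucleus, and once the tissue is lysed in denaturant, enzymes can no longer add or remove the mark. The m6A survives poly(A) selection and fragmentation, so it should reach the antibody as it was in the animal. Its home does change with age, since P7 contains many dividing granule precursors and P60 mostly mature granule neurons. That could explain some age-specific calls, but it doesn't undermine a description of the whole cerebellum.

Once the fragment becomes reads, could the choice of peak caller decide its status? Near the cutoff it could, and another program would reshuffle some of the few hundred single-age calls. To overturn the main picture, though, it would have to discard thousands of well-enriched transcripts reproduced across replicates and four ages. With matched depth and good input coverage throughout, I find that unlikely, so exomePeak is adequate here.

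I also notice that a strongly enriched fragment is more likely to pass the threshold four times, while a marginal one may pass only once. Some of the persistent set's greater enrichment is therefore expected from how the sets are defined. I can report the difference, but wouldn't infer that heavier methylation causes persistence. Missed calls would mostly make the pattern look less stable than it is.

I would conclude that, among transcripts expressed at all four ages, cerebellar m6A targeting is largely stable from P7 to P60, with a core of about 4,000 transcripts and much smaller sets detected at only one age. The core shows stronger enrichment and over-represents transcriptional regulators against an appropriate expressed background. That meets the descriptive aim. Calling an individual transcript developmentally regulated would need a direct differential test of IP relative to input, and persistence alone doesn't establish identical sites, constant methylated fractions or a functional role.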